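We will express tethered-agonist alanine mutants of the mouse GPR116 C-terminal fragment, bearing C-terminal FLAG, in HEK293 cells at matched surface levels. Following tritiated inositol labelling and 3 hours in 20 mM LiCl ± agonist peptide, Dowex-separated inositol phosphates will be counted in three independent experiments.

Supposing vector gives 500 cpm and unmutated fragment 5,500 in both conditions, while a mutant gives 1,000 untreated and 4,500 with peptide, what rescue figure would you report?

Before doing the arithmetic, I'd check whether anything besides the mutation and peptide could move these counts. The FLAG tag is one candidate, since a charged addition to the cytoplasmic tail could affect trafficking or coupling. But it sits across the membrane from the peptide's binding site, both constructs carry it, and surface levels are matched. Your tagged, unmutated fragment also signals at eleven times vector, so it clearly couples well. To distort the comparison, the tag would have to affect the mutant selectively, and there is little reason to expect that.

The peptide and its solvent could stimulate endogenous receptors, disturb membranes or alter recovery from the Dowex. Yet vector stays at 500 cpm and the unmutated fragment at 5,500 with or without peptide, which argues against any such effect approaching the mutant's 3,500 cpm gain.

Lithium traps inositol phosphates by blocking their recycling, so three hours of strong signalling could also run down the labelled lipid and compress the top of the scale. That might contribute to the unmutated fragment's flat response, although occupancy by its own tethered agonist explains it readily. These are ordinary accumulation conditions, and compression would affect how far you can equate counts with intrinsic efficacy without removing the rescue you measured.

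I'd subtract the vector background, making the unmutated reference 5,000 cpm. The mutant then gives 500 cpm untreated and 4,000 with peptide, so report that peptide restored inositol phosphate accumulation to 80% of the unmutated fragment's level, from 10% without peptide. That is a gain of 70 percentage points. If you want the fraction of lost activity recovered, it is 3,500/4,500, or about 78%, and should be labelled as such. I'd lead with 80%, alongside the 10% baseline and the peptide concentration.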